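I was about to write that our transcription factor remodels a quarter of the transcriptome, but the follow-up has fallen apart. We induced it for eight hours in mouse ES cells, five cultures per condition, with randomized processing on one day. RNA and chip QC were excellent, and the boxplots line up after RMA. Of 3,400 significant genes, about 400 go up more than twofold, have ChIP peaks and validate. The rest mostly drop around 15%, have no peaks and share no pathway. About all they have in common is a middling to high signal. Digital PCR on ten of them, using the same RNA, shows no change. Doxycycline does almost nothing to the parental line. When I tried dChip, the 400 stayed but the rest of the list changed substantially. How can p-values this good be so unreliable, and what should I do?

Your 400 induced genes look real, and most of the other 3,000 are probably a normalization artifact. Both RMA and dChip can leave intensity-dependent skew, apparently more so when regulation is lopsided. That fits small drops at middling to high signal, the flat digital PCR and the dChip result. Every replicate shares the bias, hence the excellent p-values, and the boxplots align by construction.

Make an MA plot of the difference between group log2 means against their average. If the bulk tilts or bends, apply global rank-invariant set normalization to the RMA values, since median scaling cannot straighten it.

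Remove control probe sets, leaving N. Rank within each array and discard the (N − 5000)/4 with the highest rank variance across arrays. Do four rounds, leaving 5,000, re-ranking each time because induced genes displace unchanged ones. Define each probe set's reference r as its mean across arrays, trimming 25% from each end. For each array's values x, fit lowess (span 0.25) to x − r against (x + r)/2, using only those 5,000 to preserve real regulation. Subtract the interpolated curve from every probe set.

Compare MA plots before and after. The band near minus 0.23 log2 units should return to zero, along with your ten digital PCR genes, which you should hold out as a check. Retest using limma's treat with a 1.2-fold threshold and 5% FDR.

If the drops persist, test several by digital PCR in fresh cultures. Add external RNA spikes per cell before extraction, since equal RNA inputs conceal global changes in RNA content.

For now, write that the factor induces about 400 bound genes, and claim repression only where it survives renormalization and validates independently.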